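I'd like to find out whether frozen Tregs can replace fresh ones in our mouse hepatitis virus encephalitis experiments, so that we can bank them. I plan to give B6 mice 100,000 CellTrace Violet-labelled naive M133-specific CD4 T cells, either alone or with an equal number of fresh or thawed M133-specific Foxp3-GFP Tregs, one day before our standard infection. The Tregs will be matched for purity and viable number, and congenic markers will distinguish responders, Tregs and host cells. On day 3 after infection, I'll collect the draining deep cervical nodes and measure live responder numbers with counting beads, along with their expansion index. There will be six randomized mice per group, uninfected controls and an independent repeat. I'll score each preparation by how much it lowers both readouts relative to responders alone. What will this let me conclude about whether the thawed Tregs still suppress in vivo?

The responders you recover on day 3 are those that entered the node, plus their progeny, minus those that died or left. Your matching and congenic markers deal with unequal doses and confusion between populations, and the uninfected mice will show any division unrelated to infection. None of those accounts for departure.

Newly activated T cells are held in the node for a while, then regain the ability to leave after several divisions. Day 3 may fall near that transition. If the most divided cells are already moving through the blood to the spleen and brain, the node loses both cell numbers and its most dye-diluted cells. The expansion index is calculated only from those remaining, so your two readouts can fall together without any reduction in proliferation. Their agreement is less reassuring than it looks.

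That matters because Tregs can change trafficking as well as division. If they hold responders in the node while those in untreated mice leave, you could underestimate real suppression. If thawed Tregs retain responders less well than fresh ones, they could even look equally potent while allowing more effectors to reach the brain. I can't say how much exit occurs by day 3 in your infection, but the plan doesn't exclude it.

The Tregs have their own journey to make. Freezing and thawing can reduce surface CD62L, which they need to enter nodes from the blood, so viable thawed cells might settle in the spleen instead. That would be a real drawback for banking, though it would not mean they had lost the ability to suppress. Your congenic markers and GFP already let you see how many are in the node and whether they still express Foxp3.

Could retention go so far as to reverse your score? Suppose control nodes produce 10,000 responders and lose 6,000, while nodes with Tregs produce only 6,000 and keep nearly all. The suppressed nodes now hold more cells, and because they keep their most divided ones, they may show a higher expansion index too. You therefore can't require either readout to fall on day 3, and that harvest alone won't establish whether thawed Tregs work.

Other tissues will help, but so early there may be few responders outside the node, and one snapshot can't separate delayed arrival from a lasting reduction. I would collect draining nodes, spleen and brain from all three groups on days 3, 4 and 5, reading absolute counts and dye profiles together. An early excess in the node would be compatible with suppression if division subsequently lags and spleen and brain counts stay below controls. Switch to banked cells if they match fresh Tregs in producing that sustained reduction.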